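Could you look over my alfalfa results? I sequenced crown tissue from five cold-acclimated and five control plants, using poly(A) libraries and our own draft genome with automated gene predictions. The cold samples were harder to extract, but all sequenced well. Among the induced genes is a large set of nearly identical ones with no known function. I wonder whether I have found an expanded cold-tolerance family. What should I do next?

Check first whether that family is ribosomal DNA. Annotations can list it as genes, as soybean's Wm82.a2 does dozens of times. Extra rRNA in your cold libraries would lift every copy through the usual filters at once.

BLAST all your transcripts against nuclear and organellar rRNAs, taking roughly 90% identity across 100 bases as a starting threshold. Tally the matches separately, remove them, then renormalize and retest. I can't say how common this is in alfalfa, so compare your induced and repressed totals before and after. Pursue the family if it survives.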